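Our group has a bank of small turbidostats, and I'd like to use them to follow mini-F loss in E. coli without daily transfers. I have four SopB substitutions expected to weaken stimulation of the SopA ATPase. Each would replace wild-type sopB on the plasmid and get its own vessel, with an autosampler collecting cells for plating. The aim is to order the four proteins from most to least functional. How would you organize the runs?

Mini-F loss rates depend strongly on how the Sop proteins are supplied. SopB variants that stimulate SopA poorly add little loss at their native locus, yet raise loss hundreds of times when sopAB is expressed from a second plasmid at about tenfold the native level. Your planned vessels could therefore make four damaged proteins look nearly normal, however steadily they run. Give each allele a second vessel, prepared as follows.

1. Clone its sopAB operon, including the Shine-Dalgarno sequence, under the lac promoter in a low-copy pSC101 vector. Do the same for wild type. Simply putting a constitutive promoter on the mini-F does not reveal these defects.
2. Pair each clone with a mini-F that keeps sopC but lacks sopAB and functional ccdB. Use a host without LacI, such as MC1061, because the lower expression in a LacI-producing host narrows the assay window.
3. Include wild type in both arrangements and a partition-free control, alongside your four native-locus mutants.
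4. Pregrow with selection for every plasmid present. Dilute into M9 with 0.4% glycerol, 1 µg/ml thiamine and 20 µg/ml leucine, starting at 37°C. Leave the mini-F antibiotic out of both vessel and feed, while maintaining selection for the supply plasmid where present.
5. Plate timed samples on LB, then replica-plate to selective medium to find the fraction F that retains mini-F.
6. At constant density, calculate generations as g = Dt/ln 2, where D is the dilution rate and t is elapsed time. Loss per generation over that interval is 1 − (F_end/F_start)^(1/g).
7. Complete at least three independent runs, and immunoblot SopA to compare expression.

Expect wild type to stay stable while weakened alleles spread out in line with their biochemical defects. Order your four proteins by the two-plasmid rates, and quote the native-locus rates for how well the natural plasmid tolerates each change.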